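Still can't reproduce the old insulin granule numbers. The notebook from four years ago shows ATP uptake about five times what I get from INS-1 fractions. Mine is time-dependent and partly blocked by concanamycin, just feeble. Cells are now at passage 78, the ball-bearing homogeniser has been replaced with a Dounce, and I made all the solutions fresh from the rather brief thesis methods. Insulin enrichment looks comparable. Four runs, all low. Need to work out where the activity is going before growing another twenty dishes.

My best bet is the remade solutions, especially their anions. In chromaffin vesicles, uptake peaks near 5 mM chloride at 1 mM ATP and nearly vanishes above 50 mM, even though most of the membrane potential remains. The optimum rises with ATP, and sulfate, phosphate and phosphoenolpyruvate all inhibit. Insulin granules also use VNUT, but may have a different curve. I'll check the notebook's recipes, including the magnesium salt, any regenerating system and whether the ATP was neutralised, and try 0.3 M sucrose, 20 mM HEPES at pH 7.2, 5 mM magnesium acetate and the notebook's ATP concentration, held steady with creatine phosphate and creatine kinase. First, though, I'll recalculate both datasets with their own specific activities and confirm that ATP concentration and temperature match.

Next is the Dounce. Leaky granules can keep their crystalline insulin cores, so enrichment doesn't prove they're sealed. The fix would be fewer strokes or a borrowed ball-bearing homogeniser. Passage 78 comes third, since INS-1 cells lose granules with age and enrichment is only a ratio. Absolute insulin per mg protein should expose that.

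Three or four dishes should settle it. I'll split them between the two homogenisers and assay fresh in my current buffer and the sucrose buffer at 2, 5, 10, 20 and 50 mM chloride, keeping ATP and osmolarity constant, with and without concanamycin. Rescue in both preps points to the buffer, while rescue in one points to breakage.

Meanwhile, I'll thaw the earliest vial available. If nothing rescues uptake, I'll repeat on a small scale with those cells and fresh label before committing twenty dishes.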